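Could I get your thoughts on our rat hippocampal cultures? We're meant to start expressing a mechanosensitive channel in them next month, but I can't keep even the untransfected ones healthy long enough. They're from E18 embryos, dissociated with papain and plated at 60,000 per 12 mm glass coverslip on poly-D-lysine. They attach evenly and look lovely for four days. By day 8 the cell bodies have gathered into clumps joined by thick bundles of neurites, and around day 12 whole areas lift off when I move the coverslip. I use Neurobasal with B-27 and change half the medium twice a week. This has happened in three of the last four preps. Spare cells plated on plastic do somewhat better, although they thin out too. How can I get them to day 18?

My best bet is that the coating is failing on the glass. Neurons that attach evenly, then clump, bundle and peel are gripping each other better than the substrate, and their doing better on plastic fits. I'd work through these in order.

1. Clean the glass. Soak coverslips overnight in concentrated nitric acid in a fume hood, wash thoroughly in ultrapure water, and sterilize with dry heat. Check whether the trouble began with a new box, since glass lots vary.

2. Strengthen the coating. Use fresh, high molecular weight poly-D-lysine (at least 70 to 150 kDa) at 0.1 to 0.5 mg/mL in 0.1 M borate buffer, pH 8.5, overnight. Rinse three or four times with water because free polymer is toxic, then add laminin at 5 to 10 µg/mL for two hours at 37°C. Plate without letting the laminin dry.

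3. Limit evaporation and feeding stress, which could explain the thinning on plastic. Fill the outer wells with sterile water and compare the osmolality of day 8 and fresh medium. A rise of more than about 20 mOsm/kg points to evaporation. Try replacing a third of the medium weekly, using freshly supplemented medium with 0.5 mM GlutaMAX and no added glutamate.

4. Test another B-27 lot if cells on plastic still decline, although some loss is normal.

On the next prep, compare your current coverslips with acid-cleaned, freshly coated ones, with and without laminin, and include plastic wells. Split each between the two feeding schedules. By day 8, less clumping on the new glass implicates the surface, while better survival on plastic implicates feeding. Include a few at 40,000 cells too, since dense networks peel more readily.

If they still won't last, plate onto an established astrocyte layer, which helps both attachment and survival. Start the astrocytes now so they're ready for next month, and leave your day 18 coverslips unmoved until you need them.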